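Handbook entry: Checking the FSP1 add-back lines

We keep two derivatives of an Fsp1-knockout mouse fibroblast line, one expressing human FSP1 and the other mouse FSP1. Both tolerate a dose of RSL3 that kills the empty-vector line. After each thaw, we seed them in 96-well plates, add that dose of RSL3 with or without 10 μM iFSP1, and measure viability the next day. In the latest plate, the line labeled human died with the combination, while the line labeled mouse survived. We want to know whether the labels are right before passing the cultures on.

Read the plate in the usual way, with sensitization indicating human FSP1 and survival indicating mouse FSP1.

1. Note what was exposed to the compound. Expecting mouse FSP1 to resist iFSP1 causes trouble with purified protein. In the NADH/resazurin assay, the IC50 is roughly 13 μM for mouse and 0.3 μM for human enzyme, so a high dose inhibits both, and they are best separated near 2 μM using curves from that assay. This plate measures the survival of intact cells, where iFSP1 is human-specific and 10 μM does not sensitize cells that rely on mouse FSP1. The dose and its interpretation can stand.

2. Check the solvent and iFSP1-only wells. Both lines should be healthy, because death from the solvent or compound alone would say nothing about FSP1.

3. Check the RSL3-only wells. The empty-vector cells should die and both add-back lines should live. This shows that survival depends on the introduced FSP1.

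4. Subtract the medium blank, and divide each line's signal with the combination by its signal with RSL3 alone. Comparing each line with itself allows for differences in seeding and growth.

5. Assign the lines. A large fall in viability supports human FSP1, and little or no change supports mouse FSP1. The response of the human line also shows that the iFSP1 stock works, so a failed stock cannot explain the survival of the other line.

6. Confirm that ferrostatin-1 rescues the dying cells, if that control is part of the run. Rescue ties the death to ferroptosis.

7. Record the passage numbers and compound lots, so that later problems can be traced, and release the cultures if the controls pass.

The latest plate shows the expected pattern for both labels. With the controls in order, pass the cultures on without further titration.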